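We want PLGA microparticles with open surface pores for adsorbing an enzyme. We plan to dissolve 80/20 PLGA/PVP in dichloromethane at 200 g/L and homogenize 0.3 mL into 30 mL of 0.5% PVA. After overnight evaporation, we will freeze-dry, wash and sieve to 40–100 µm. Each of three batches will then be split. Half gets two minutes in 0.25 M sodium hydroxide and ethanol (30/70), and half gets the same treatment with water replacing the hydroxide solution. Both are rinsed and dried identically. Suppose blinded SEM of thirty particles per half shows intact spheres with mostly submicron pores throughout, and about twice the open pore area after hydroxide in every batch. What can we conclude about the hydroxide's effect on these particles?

Start with what differs between the halves. They share a batch, a sieve cut, two minutes in 70% ethanol, and the same rinsing and drying. The only planned difference is hydroxide, at about 0.075 M after mixing.

Could so brief an exposure do enough? Doubling the area of a round pore requires a diameter about 1.4 times larger, so a 400 nm pore needs only 80 nm removed from its wall. Hydroxide cleaves PLGA esters quickly, and ethanol helps wet the polymer, so etching on that scale is plausible. The same loss from a 60 µm sphere is about 0.3% of its diameter. Intact spheres with more open surfaces are therefore what mild etching should produce.

Now consider the PVP. It dissolves in water and ethanol, so leaching could open pores by itself. But accessible PVP has already had a night in water and a wash in which to escape, and both halves get the same solvent afterward. If hydroxide frees more by breaching thin PLGA walls, that is still an effect of hydroxide. Ethanol softening and drying damage are likewise shared, and cannot readily explain the difference alone.

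Your small organic volume also matters to how the particles form. Roughly 0.4 g of dichloromethane enters enough water to dissolve most of it, so the droplets should harden quickly and may develop fine pores beneath a skin. That influences the starting material, but it does so equally for both halves.

Could the images mislead? Metal coating a few nanometres thick hides the smallest openings but barely changes those hundreds of nanometres wide. Blinding limits biased measurement, and averaging thirty particles should bring even 50% particle variation down to about 9% uncertainty per half. The true replicates are the three batches, and each shows the doubling.

I would conclude, with good confidence, that adding hydroxide roughly doubles the visible open pore area under these conditions while leaving the spheres intact. Surface hydrolysis is the likely mechanism, though the images do not prove it. Whether more enzyme binds remains a separate question, because hydrolysis should also make the surface more negatively charged.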